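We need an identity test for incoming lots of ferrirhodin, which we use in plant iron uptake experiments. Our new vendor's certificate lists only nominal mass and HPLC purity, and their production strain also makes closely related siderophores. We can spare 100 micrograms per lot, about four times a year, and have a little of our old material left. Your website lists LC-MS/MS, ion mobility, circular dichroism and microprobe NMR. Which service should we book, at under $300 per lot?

Book high-resolution LC-MS/MS, specifying iron removal from a portion with 8-hydroxyquinoline. The main risk is ferrirubin, an isomer whose fragments differ clearly only without iron. From m/z 958.47, ferrirhodin mainly sheds acyl groups (846.42, 734.37, 622.32), while ferrirubin expels hydroxyornithine, giving a strong 828.399 (distinct from ferrirhodin's weak 828.410).

This may miss minor contamination, so also run untreated old material, new and a 1:1 mixture. Send about 20 micrograms of each, and request a quote within your $300 limit. A lot passes with ferrirhodin's fragments, mass within 5 ppm, one symmetrical peak in the mixture and related siderophores below your purity limit. Include ferrirubin initially to prove both tests, since the fragment rule rests on few compounds.

Check your old material's fragments too, reserving microprobe NMR after iron removal for ambiguous results. Circular dichroism mainly reports the iron center's handedness, and ion mobility may not resolve the pair.

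Freeze the old material in single-use aliquots so it lasts for years.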